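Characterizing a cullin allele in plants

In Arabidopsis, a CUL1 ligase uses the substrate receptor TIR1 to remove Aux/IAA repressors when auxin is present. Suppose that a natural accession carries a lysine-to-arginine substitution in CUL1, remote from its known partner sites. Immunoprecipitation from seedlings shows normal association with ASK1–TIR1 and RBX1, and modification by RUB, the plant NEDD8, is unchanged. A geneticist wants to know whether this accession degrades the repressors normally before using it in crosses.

A fully built ligase must still catch its target. The scaffold can influence this step, so neither intact assembly nor similar side chains establish that an allele is harmless. Two experiments deserve most of the effort.

The first examines capture. Express tagged TIR1 and an Aux/IAA protein in protoplasts alongside empty vector, reference CUL1 or the new allele. Hold auxin and expression constant, and confirm that reference CUL1 lowers the repressor. Apply a short proteasome inhibitor treatment to even out repressor levels, precipitate TIR1, and divide the recovered repressor signal by the TIR1 signal. A deficit relative to reference CUL1 suggests poor recruitment.

The second asks whether the ligase is working in the plant. Inducibly silence CUL1 and, separately, TIR1 with its redundant AFB relatives, in this accession and several reference accessions. A working pathway responds with repressor accumulation. An absent response despite verified silencing suggests that there was little activity to lose. Half-life and transcript measurements can confirm that the difference reflects turnover.

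Support for this kind of defect is slight and comes from human cells, so each plant allele and substrate needs its own test.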